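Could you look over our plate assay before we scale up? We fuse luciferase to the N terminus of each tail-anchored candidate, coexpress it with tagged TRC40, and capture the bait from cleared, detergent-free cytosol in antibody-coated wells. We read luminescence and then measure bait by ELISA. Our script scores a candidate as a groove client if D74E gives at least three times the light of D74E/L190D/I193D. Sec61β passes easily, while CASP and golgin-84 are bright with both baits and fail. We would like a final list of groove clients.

Add wells containing the opposite-charge bait, D74E/L190K/I193K, before you reject anything. Your script assumes that the aspartates destroy the groove. They exclude ordinary clients, but their negative patch may still accept certain segments, whatever instrument reads out the binding.

1. Mark every candidate with a histidine in the middle of its transmembrane segment. CASP and golgin-84 both qualify, so their bright wells are expected. Do not mark candidates for having backup pathways, since Sec61β has them and passes your test.

2. Subtract empty-vector luminescence, divide by captured bait, and divide again by the corresponding D74E value. Keep increases as well as decreases.

3. Replace pass and fail with three categories. Candidates that fall with aspartates are ordinary groove binders. Those that fall only with lysines are probably charge-sensitive groove binders, the expected pattern for golgin-84. Those that persist with both, as expected for CASP, may use another binding mode.

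4. Confirm the assignments by blotting, and make histidine substitutions in the retained fusions. The proposed charge mechanism is unproven, and extending the flag to lysine or arginine is untested.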